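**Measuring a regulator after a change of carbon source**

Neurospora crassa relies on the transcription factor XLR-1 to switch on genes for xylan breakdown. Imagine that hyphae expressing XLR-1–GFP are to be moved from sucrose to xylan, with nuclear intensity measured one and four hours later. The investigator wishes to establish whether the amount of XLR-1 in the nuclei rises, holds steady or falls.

GFP can keep fluorescing after the protein joined to it has been destroyed, so an image alone cannot establish how much intact factor is present. In induced Trichoderma reesei germlings, non-denaturing extracts show GFP–XYR1 giving way to GFP-sized fragments, even though strongly fluorescent nuclei are reported. Whether XLR-1 does likewise must be settled in Neurospora itself.

Cells are therefore harvested at both imaging times. One portion is extracted normally and another is denatured immediately in TCA or hot SDS, because a blot can also mislead if the fusion breaks during preparation. The portions are run together at 20 µg per lane and probed for GFP, with untagged, stable-fusion and GFP-only controls.

Predominantly full-length protein in both denatured samples permits nuclear intensity to serve as a proxy for XLR-1. An extraction that adds fragments should then be abandoned. Where substantial fragments persist after denaturing lysis, the investigator should present the images as GFP signal and judge the rise or fall of whole-cell XLR-1 from the full-length band in those lanes.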